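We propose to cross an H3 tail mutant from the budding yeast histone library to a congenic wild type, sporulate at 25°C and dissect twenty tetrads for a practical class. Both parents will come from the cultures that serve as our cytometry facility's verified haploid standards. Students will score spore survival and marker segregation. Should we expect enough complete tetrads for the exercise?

Reviewer's comment: Borrowing a stock means borrowing its unrecorded changes, whose effects can surface in an unrelated experiment. Standard laboratory yeast, for example, has a faulty Hap1 regulator that raises free heme, making its sensor baseline misleading for other strains. The corresponding worry with histone library strains is that some may have become diploid while still mating, so that a cross gives a triploid and mostly dead spores.

That requires an extra chromosome set in one parent. These very cultures are verified haploids, so their cross will be diploid. I would expect mostly complete tetrads, with single markers segregating 2:2. Mate, sporulate and dissect the twenty as proposed.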